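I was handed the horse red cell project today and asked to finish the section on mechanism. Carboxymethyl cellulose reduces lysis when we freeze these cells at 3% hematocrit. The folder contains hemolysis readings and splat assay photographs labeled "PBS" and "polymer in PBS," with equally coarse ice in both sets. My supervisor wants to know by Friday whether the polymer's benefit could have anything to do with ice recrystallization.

My first impulse is to say no, but none of those photographs shows the mixture we freeze. Cells might change what the polymer does, allowing inhibition that never appears in PBS. Today I can only write that the polymer alone showed no detectable activity and has not been tested with cells.

What I need most is polymer plus cells beside cells in PBS. Without the latter, I could credit the polymer for cells simply getting in the way of the ice. I will rerun both cell-free samples alongside them.

I will wash the cells, use the protective polymer dose, and match hematocrit within each pair. Our own 3% is essential, and I will add 1.5% and 8%. An effect confined to 8% would say little about our vials.

For each sample, I will drop 6 μL from about 1.5 m onto a slide at −78 °C and anneal for 20 minutes at −8 °C. My readout, G, will be the average size of the ten largest crystals per field under polarized light, from at least three independent replicates.

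Then I will ask whether G(polymer + cells)/G(cells) is clearly lower than both one and G(polymer)/G(PBS), testing the interaction by two-way analysis of variance on log G. As a check, I will take the same four groups to 60% sucrose by weight, freeze 6 μL rapidly between slides, and watch for slower growth in the combination at −8 °C, imaging every two minutes for 50 minutes.

The evidence for this effect is slim, so I may find nothing. At 3%, that would be a sound argument against the mechanism. If only the combination works, I will say that inhibition with cells may contribute to protection, and then try polymer plus lysate to see whether released cell contents are responsible.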